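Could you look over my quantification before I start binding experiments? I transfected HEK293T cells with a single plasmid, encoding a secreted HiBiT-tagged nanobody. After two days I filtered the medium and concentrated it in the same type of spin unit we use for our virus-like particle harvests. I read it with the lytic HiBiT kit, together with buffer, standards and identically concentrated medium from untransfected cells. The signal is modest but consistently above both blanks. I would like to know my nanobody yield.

Your present controls are suitable. The situation that would call for more is a sample containing MMLV/VSV-G particles. Those can give lytic signal without a tag, which neither buffer nor untransfected medium reveals, so they must be compared with matched untagged particles. Your cells received only the nanobody plasmid, with no Gag-Pol or VSV-G, so that source of background is absent. I would proceed as follows.

1. Subtract the buffer reading from the samples, medium controls and standards.
2. Choose sample dilutions within the linear range, and subtract the untransfected medium at the same dilution. It has been through the same concentration step and represents your sample matrix well.
3. Check that the difference clears your usual detection limit, such as three standard deviations of the medium blank.
4. Convert it with the standard curve, ideally using standards diluted in control medium, since medium can alter light output.
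5. Multiply by the dilution factor and the volume of concentrate to obtain the total yield.

You can then use that stock concentration to set up your binding experiments.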